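You might read a dark nucleus as an undamaged one. But when we label DNA breaks by extending their ends with fluorescent nucleotides, the mixture's natural nucleotides are probably incorporated much faster. Some breaks may therefore acquire tails that we cannot see.

Or take the drug transporter OCT1. Supply a second substrate outside the cell, and export of the first can unexpectedly slow, possibly because the newcomer gets inside and occupies the transporter. Both suggest a hidden rival using shared equipment.

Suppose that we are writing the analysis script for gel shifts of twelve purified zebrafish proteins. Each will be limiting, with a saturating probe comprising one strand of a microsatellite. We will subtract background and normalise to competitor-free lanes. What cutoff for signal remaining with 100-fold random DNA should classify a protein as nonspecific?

That number comes from dividing a fixed resource, so it reflects the rivals' amounts as well as their strengths. Here protein replaces the ends or transporters, and unlabelled DNA is the unseen occupant. No preference leaves about 1%, and tenfold preference about 9%. Both look nearly blank, so our script could discard selective proteins.

Don't assign that label from any cutoff. Even perfect quantification misses a protein that prefers the other strand. Mark suppressed shifts "preference undetermined", then measure affinities directly for both strands, the duplex and matched scrambles. Have the script fit each binding curve and report ratios of apparent dissociation constants, with bounds where binding is too weak to fit.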